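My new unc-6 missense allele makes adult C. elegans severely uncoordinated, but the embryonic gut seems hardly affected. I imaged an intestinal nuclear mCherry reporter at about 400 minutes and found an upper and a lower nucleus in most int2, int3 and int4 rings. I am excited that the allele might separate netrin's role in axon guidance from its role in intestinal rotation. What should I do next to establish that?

Images like yours can arise in two ways. The two cells may travel around the gut and carry their nuclei with them, or they may stay left and right while their nuclei come to lie dorsally and ventrally. The second route can make netrin mutants with almost complete rotation failure appear nearly normal. Your allele could be just as defective, and there is no known per-ring error rate with which to adjust your counts.

1. Cross an intestinal membrane marker and a general membrane marker of another colour into your allele, wild type and an unc-6 null.
2. Acquire confocal stacks roughly eight minutes apart, starting before the onset of rotation near 340 minutes. Continue to about 395–440 minutes, confirming in wild type that this captures rotation before movement spoils the images.
3. Generate a cross-section of each ring. Use the four cells of int1 and the germ cells beside int5 to keep your place. If the second ring contains three or four cells, record failed intercalation separately.
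4. Mark the ventral midline at the ventral neurons and the dorsal midline at the hypodermis between the dorsal muscle quadrants.
5. Make the call from the two places where the cells meet. Both must have moved the same way around the gut, leaving the cells roughly centred above and below. If they remain near the midlines, the ring is unrotated wherever the mCherry lies. Do not accept one displaced edge or dorsal interdigitation.
6. Trace each cell back to its starting side. A normal turn is clockwise from the anterior, with the right cell reaching beneath the left dorsal muscles. Expect int2 to turn in about a third of netrin-deficient embryos, mostly in reverse.
7. Compare stage-matched embryos ring by ring. The null should nearly always fail at int3 and int4, and some wild types will be incomplete.

Separation of function is supported only if your allele's cells turn in the normal direction at close to the wild-type frequency.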